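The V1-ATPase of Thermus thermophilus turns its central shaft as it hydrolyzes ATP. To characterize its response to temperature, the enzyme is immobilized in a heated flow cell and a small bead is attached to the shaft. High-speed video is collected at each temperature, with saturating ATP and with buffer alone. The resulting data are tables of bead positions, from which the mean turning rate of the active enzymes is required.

Conventional analysis retains only visible rings, which can exclude most rotors and overrepresent slow ones. Extending angle tracking to indistinct orbits also underestimates speed, since false center crossings erase revolutions.

Both selection and measurement should therefore rest on the two-sided power spectrum of x + iy. From forward power F and reverse power R, calculate sum(F − R)/sum(F + R), omitting drift frequencies. A starting threshold of 0.15 is increased until nearly all buffer controls fail. For each accepted single bead, the center of a Gaussian fitted to F − R during steady rotation gives revolutions per second.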